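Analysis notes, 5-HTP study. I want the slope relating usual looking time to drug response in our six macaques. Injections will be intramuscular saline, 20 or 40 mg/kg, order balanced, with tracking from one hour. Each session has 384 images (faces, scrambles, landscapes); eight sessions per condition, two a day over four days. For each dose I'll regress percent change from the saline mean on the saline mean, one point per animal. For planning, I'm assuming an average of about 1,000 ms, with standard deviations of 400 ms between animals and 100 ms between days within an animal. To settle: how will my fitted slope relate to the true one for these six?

Because the saline mean appears on both axes, an animal measured too high by chance will also appear to decrease more under drug. This creates a negative slope, whose size depends on baseline error relative to the real spread between animals. Conservatively treating the two daily sessions as one observation gives four independent days and a standard error of 100/√4, or 50 ms. The error variance is then 2,500 ms², against 160,000 ms² between animals, so only about 1.5% of the observed baseline variance is noise.

For a drug mean near the saline mean, the spurious slope is roughly 0.015 × 100/1,000, or 0.15 percentage points per 100 ms in the negative direction. That amounts to about 1.2 points between animals looking for 600 and 1,400 ms. Any real slope is also attenuated by about 1.5%. The ratio makes errors somewhat larger in animals with short looking times, but the artefact would become important only if the real dependence were tiny or these six had unexpectedly similar baselines.

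Random error is larger. If drug days vary like saline days, each animal's difference has an error of about 70 ms, or roughly 7 percentage points. Dividing by the baseline spread, 400 × √5 or about 900 ms, gives a slope standard error of roughly 0.8 points per 100 ms, perhaps nearer 1 with a very low baseline animal. This is about five times the bias. Additional images would do little to reduce it, since it arises between days.

The fitted slope should therefore track the true slope for these six closely on average, with a negligible negative bias and random uncertainty of roughly 1 percentage point per 100 ms. The regression can stand as planned. A real gradient of several points per 100 ms should be evident and could not be explained by regression to the mean, although the two dose slopes will share some error through their common saline baseline.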